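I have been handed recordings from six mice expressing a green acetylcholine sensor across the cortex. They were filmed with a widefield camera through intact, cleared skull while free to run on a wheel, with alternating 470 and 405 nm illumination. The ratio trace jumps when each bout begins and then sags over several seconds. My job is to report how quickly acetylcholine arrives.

Would plain GFP do this too? Through cleared skull it can, because blood absorbs light and changes with running. I cannot trust the ratio to cancel that, since 405 nm light is absorbed and penetrates differently. So I need GFP-only mice with matching surgery, expression pattern, optics and running speeds. I will process them identically, subtract their onset-aligned average, and time only what clearly exceeds it. Glass in place of skull should remove most of the fast artifact, though not the sag. Evidence for that is limited, so I would check it with GFP too.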